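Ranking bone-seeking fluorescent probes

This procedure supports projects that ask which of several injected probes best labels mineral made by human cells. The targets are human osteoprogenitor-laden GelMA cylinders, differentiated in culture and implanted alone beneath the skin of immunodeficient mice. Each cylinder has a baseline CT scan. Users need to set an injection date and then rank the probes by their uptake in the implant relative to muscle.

1. Inject and finish collecting tissue by week 3. Without BMP-2, the mineral may be largely resorbed from about week 5. Waiting for a mature target could make a good probe appear not to bind.

2. Check that deadline in a small pilot scanned weekly through week 5. Evidence for the timing is limited, and donors and gels may differ.

3. Calculate retention as current mineral content divided by baseline content, where content is mineralized volume times mean mineral density. Use a fixed threshold and a hydroxyapatite phantom to keep scans comparable. Schedule dosing before retention drops substantially.

4. Scan each animal just before injection, and give all probes at the same implant age. Otherwise, differences in remaining mineral could determine the ranking.

5. Report implant-to-muscle uptake alongside mineral content, and confirm mineral in sections. Low uptake says little about a probe when its target has gone.

6. Add BMP-2 at implantation if dosing must happen later. It provides lasting bone, but mouse cells may contribute, so verify the mineral's origin before calling it human.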